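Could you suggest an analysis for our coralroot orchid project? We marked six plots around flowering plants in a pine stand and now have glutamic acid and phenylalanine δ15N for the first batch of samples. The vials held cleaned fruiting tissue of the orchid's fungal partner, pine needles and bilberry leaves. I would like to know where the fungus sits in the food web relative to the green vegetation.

Use the standard trophic position equation, TP = (Glu − Phe + 8.4)/7.6 + 1, entering each amino acid's δ15N.

It misleads when the tissue comes from a plant feeding on fungi, because that plant's phenylalanine becomes strongly enriched and cancels the glutamic acid signal. Your vials contain only fungus and autotrophs, so that step is absent. Fungi raise glutamic acid while leaving phenylalanine nearly unchanged, as the equation assumes.

Calculate TP for each sample and summarise across plots. Expect roughly 1 for the foliage and 2–3 for the fungus.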